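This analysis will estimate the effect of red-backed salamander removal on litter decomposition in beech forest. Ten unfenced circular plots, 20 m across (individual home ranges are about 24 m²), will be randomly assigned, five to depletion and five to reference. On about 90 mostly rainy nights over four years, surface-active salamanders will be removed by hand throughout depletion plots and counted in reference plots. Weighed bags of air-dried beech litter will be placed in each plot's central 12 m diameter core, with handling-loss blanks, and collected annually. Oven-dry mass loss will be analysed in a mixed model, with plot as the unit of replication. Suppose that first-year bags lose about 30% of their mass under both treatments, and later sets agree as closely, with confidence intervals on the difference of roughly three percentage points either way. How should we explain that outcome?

Salamanders would affect decomposition indirectly, by eating invertebrates that shred litter or graze fungi. Beech leaves are tough and lignin-rich, and their early decay is largely governed by microbes, moisture and litter chemistry, so there is little reason to expect a strong predator effect.

I would first consider whether the removals were simply replaced. Your 4 m buffer is comparable to a home range, roughly 5.5 m across, so some edge animals will move in, and others will emerge from underground. To erase the treatment, though, replacement would have to keep pace in the cores through about 90 removals. These salamanders are strongly site-faithful, so a partial but sustained depletion is likelier. Your nightly counts can establish its size, ideally using the cores alone.

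The bags also do more than hold leaves, because their mesh retains moisture, shelters prey and may exclude large shredders. Mites and springtails pass through ordinary mesh, so changes in their surrounding populations should still reach the litter. Fine mesh would, however, miss an effect acting through large earthworms or millipedes, so report its size. Air-drying delays colonisation only briefly relative to a year, provided starting weights are converted to oven-dry equivalents, and your blanks cover breakage. Trampling occurs in both treatments and is unlikely to cancel a real effect so consistently across years.

I would explain the outcome as showing that the depletion achieved had little or no effect on beech litter mass loss in these bags, most plausibly because decay is controlled by litter quality and microbes, with weak transmission of predation through the food web. Your intervals argue against changes larger than about three percentage points, roughly a tenth of first-year loss. Report that bound alongside the reduction in salamander counts, since smaller effects, or effects of complete removal, remain possible.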